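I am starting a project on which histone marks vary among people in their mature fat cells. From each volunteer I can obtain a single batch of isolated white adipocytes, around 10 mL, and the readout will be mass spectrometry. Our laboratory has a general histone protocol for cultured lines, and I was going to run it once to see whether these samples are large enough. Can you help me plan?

A quick trial could wrongly suggest that your samples are too small, because the nuclear isolation in general protocols can waste over half of adipocyte histone. Instead, disrupt the intact cells in 0.33 M sulfuric acid, starting volume for volume. Centrifuge for 10 minutes at 250 × g, lift away the oil, and mix all the rest for two hours at 4°C. Clarify cold for 60 minutes at 100,000 × g, then precipitate with 25% trichloroacetic acid. The product should still be mostly histone. Experience remains narrow, so verify recovery by blotting equal fractions of input and extract.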